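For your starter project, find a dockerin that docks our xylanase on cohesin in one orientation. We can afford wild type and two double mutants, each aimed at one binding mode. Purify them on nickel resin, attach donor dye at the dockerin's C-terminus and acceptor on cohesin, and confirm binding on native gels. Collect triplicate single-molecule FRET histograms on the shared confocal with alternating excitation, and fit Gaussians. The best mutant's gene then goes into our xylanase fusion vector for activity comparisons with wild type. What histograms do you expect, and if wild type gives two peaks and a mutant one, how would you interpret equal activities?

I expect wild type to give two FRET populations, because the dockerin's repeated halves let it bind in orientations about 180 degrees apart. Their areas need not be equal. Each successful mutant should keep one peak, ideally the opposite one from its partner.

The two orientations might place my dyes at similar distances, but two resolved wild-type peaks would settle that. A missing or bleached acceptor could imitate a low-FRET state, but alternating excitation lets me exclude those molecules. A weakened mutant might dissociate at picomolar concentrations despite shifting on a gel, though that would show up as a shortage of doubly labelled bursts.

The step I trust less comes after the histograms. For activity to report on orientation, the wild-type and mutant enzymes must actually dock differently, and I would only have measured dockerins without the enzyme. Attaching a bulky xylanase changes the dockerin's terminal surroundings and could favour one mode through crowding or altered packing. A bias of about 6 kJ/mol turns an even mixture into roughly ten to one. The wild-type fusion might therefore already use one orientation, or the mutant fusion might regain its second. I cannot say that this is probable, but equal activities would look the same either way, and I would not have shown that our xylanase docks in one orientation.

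The same argument applies to what I take away between experiments. Could something present only during the measurement be helping to remove the peak? The donor has different surroundings in each orientation, so it could penalise just one. Wild type might tolerate that and show both peaks, while dye and mutation together push one below detection. Without the dye, that orientation could be anywhere from absent to nearly as common as in wild type. FRET on labelled fusions would carry the same uncertainty.

I will therefore treat a single peak as a lead, and compare that mutant's fusion with the wild-type fusion by a dye-free method. I would arrange single-molecule pulling with site-specific tethers, first confirming on wild type that the two modes can be told apart mechanically. If wild type uses both and the mutant essentially one, equal activities will mean that restricting orientation has no detectable effect in this assay. Without that evidence, I will draw no conclusion about orientation from them.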